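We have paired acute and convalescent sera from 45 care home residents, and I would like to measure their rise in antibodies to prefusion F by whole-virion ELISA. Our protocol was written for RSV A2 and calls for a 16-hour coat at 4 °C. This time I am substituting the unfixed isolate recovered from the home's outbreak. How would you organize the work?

I would change the coating step first. Laboratory strains generally keep their infectivity in the cold, but many clinical isolates are more stable at 20 °C. A sensitive one can lose roughly half or more of its prefusion index in a refrigerated day with total F intact, which could mask the rises you want.

Make your default a one- to two-hour coat in PBS at 20 °C, followed directly by the assay. Treat that recipe as provisional, because it is untested and the conformational evidence comes from only one suspended isolate.

If you want to keep the overnight step, test both temperatures at 0, 2, 12, 16 and 24 hours, and count chilled purification toward the exposure. A good 12-hour reading cannot vouch for 16 hours. At each point, probe triplicate wells with prefusion-specific AM22 for P and another three with palivizumab for total F, T. Using blank-subtracted signals, compute retention as P/(P + T) divided by the same index at baseline.

Accept overnight coating only with retention close to one and ample T. Run each resident's pair together, alongside both antibodies.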